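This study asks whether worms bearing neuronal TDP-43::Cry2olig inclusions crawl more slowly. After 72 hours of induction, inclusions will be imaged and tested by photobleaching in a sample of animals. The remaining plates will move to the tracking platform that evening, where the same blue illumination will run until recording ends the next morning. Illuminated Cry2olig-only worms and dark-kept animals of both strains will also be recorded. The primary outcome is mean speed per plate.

An overnight wait would matter in darkness, where inclusions that are still immobile at six hours can dissolve by about twelve, eventually leaving mainly nuclear signal. Assays must then fit within a measured lifetime. Because illumination here continues through recording, there is no dark interval, and the standard analysis applies. We will model speed by strain, light and their interaction, blocking by batch, and report the interaction with its confidence interval. Since persistence varies among laboratories, routine sibling images at recording will verify that inclusions are present.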